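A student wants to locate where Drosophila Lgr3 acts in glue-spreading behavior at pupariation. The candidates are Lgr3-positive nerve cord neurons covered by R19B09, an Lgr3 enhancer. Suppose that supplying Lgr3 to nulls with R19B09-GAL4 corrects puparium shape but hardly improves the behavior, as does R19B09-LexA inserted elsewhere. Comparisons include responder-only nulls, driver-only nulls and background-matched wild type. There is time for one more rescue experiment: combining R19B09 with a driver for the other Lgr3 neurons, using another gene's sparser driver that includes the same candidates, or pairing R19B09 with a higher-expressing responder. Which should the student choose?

Correction of puparium shape shows that the responders make functional Lgr3 and that R19B09 delivers it somewhere useful. The behavior might need additional neurons or more receptor, and two of the options follow from those readings. Both rely on the usual logic of rescue, which works when the driver is a neutral delivery tool that leaves the animal otherwise able to perform.

Has that been established here? Getting the same result with GAL4 and LexA at different sites argues against a damaged insertion locus or a peculiarity of GAL4. However, both constructs carry the same piece of Lgr3 regulatory DNA, and both put a transcriptional activator into much the same neurons. Extra copies of that fragment, or activator expression across that pattern, could disturb glue spreading while sparing shape. The driver-only nulls cannot reveal this, because they already fail at the behavior, and the wild type does not carry the driver. So the candidates could be exactly the right cells, with their rescue hidden by the tool used to reach them.

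That is a risk rather than a demonstrated cause, but it separates the options. Adding a driver for the other Lgr3 neurons keeps R19B09 in the animal, so another failure would be just as ambiguous, and success would localize the function only broadly. A stronger responder also keeps R19B09, and could make matters worse if Lgr3 in inappropriate cells is the trouble. The other gene's driver reaches the candidates without that fragment and with fewer bystander cells. It could fail if more neurons really are required, but success would give the sharpest answer about location.

The student should use the sparser driver from the other gene, and alongside the rescue score that driver alone and R19B09 alone in animals with normal Lgr3. If R19B09 impairs the behavior, discount the earlier failures. If the new driver impairs it, a failed rescue says nothing about the candidates. If it is harmless, rescue points to the shared neurons, while failure leaves coverage or dose unresolved.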